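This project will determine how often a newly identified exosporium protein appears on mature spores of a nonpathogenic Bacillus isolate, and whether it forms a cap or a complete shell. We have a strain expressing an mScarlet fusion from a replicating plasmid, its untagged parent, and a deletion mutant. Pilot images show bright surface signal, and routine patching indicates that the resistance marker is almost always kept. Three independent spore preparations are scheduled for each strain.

Primary strain. We will estimate frequency using a new strain with one copy of the fusion integrated at the amylase locus, under the native promoter and ribosome binding site. The plasmid strain will serve for qualitative localization. Plasmid expression can leave many spores dark while more than 99% remain resistant, because the marker does not report expression, maturation, assembly or attachment. Neither retention nor a segregation model will therefore stand in for labeling.

Imaging. Integrated fusions are generally dimmer but label over 90% of spores, so we will set exposures for the weaker signal. This expectation derives from exosporium proteins in a single species, and the plasmid-associated shortfall has no established size. We will measure both.

Primary outcome. In each preparation, we will select 300 spores in brightfield with the fluorescence channel hidden, then apply a threshold fixed from the untagged parent. We will report p = fluorescent spores/n and its standard error, sqrt(p(1 − p)/n), with n the number scored. Preparations will be shown individually. Cap and shell frequencies will be reported separately, using labeled spores as the denominator.

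Plasmid comparison. From each imaged plasmid batch, we will grow colonies without selection and patch them onto antibiotic. A dark fraction larger than the sensitive fraction will be recorded as unexplained by marker loss, without assigning a mechanism. We will consider natural heterogeneity only if the integrated strain supports it. We will also check whether multicopy expression broadens the pattern.

Controls. Images of sporulating cells will distinguish lack of expression, failure to assemble and subsequent shedding. Persistently cytoplasmic signal will prompt tagging at the opposite terminus. Unfused mScarlet will test for nonspecific adsorption. Finally, we will compare rescue of the deletion mutant by the fusion and by the untagged gene, since correct localization beside the native protein does not demonstrate function.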